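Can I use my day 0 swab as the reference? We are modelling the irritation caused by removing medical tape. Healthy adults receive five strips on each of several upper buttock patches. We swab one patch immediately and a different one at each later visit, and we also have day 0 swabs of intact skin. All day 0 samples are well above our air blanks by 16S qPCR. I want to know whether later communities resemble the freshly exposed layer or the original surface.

Skin bacteria are concentrated in the outer stratum corneum, so the DNA available to a swab dwindles as layers come off. That becomes a problem when the injury goes below the populated layers, at roughly 15 strips on the upper buttock. A fresh wound swab then mostly reflects contamination, and you need a shallower reference, at about 10 strips, on its own patch.

You stopped at five, and your freshly stripped samples clearly exceed the blanks. They contain a real community from exactly the layer you are asking about, so yes, use them.

For each person, calculate weighted UniFrac from every follow-up to the day 0 stripped sample, and again to the intact sample. Plot both against time. Keep comparisons within individuals, because people differ more than depths do. Your separate patches already protect later samples from earlier swabbing.

Experience with these strip counts is mixed across labs, so repeat the qPCR comparison if you change tape, operator or body site. Your present data need no replacement baseline.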